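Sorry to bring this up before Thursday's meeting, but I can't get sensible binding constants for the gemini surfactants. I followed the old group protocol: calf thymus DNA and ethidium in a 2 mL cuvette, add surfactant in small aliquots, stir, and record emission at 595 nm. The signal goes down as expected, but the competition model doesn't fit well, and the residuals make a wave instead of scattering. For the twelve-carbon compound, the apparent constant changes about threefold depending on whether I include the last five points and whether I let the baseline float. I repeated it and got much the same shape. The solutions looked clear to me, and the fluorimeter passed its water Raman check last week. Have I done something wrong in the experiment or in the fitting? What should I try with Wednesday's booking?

I doubt you've done anything wrong. A reproducible wave in the residuals usually means the model doesn't suit the system. Simple competition assumes independent sites, whereas gemini surfactants bind cooperatively as their tails associate, and often condense the DNA too. No single constant describes that, which is why yours moves with the fitting range.

Before Wednesday, replot your data against log surfactant concentration, correcting for dilution, and fit a Hill-type sigmoid. Report the midpoint, slope and plateau as descriptive values, giving the midpoint as a charge ratio too (two charges per gemini). If dropping the last five points still matters, you may not have reached the plateau, or there may be a second stage from micelles or aggregates, which can form in solutions that look clear. Compare those concentrations with the CMC, remembering that salt lowers it.

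Use the booking for the twelve-carbon compound. First, repeat the titration with closer points through the drop and continue well into the plateau. Wait for a steady signal after each addition, since slow equilibration also distorts curves. Check absorbance at 320 to 350 nm at a few points, and treat a rising baseline as aggregation. Second, titrate surfactant into ethidium without DNA, which gives you a measured free-dye baseline. Third, repeat at half the DNA concentration with the same dye:DNA ratio. If the midpoint concentration roughly halves, binding is essentially stoichiometric and too tight to yield an affinity under these conditions. If it barely moves, it mainly reflects the free concentration needed for cooperative binding.

If the sigmoid also fits poorly, interpolate the concentration giving 50% displacement and compare compounds under identical conditions. That comparison and your residual plot are plenty for Thursday. Should the project need real thermodynamics, calorimetry or a binding isotherm from a surfactant-selective electrode would be the next step.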